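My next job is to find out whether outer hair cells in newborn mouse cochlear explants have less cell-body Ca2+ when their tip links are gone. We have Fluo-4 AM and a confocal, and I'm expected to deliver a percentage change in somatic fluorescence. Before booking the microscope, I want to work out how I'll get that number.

Circling entire cells could give me too small a percentage. In chick cochlea, breaking tip links before loading costs the lower soma about half its fluorescence, but the dotted region under the cuticular plate seems unaffected, possibly because its dye sits in organelles. Only illustrative images and profiles of single cells back that up, and I can't assume mice behave the same way.

I'll therefore begin with the lower half and test that choice. I'll try 10 µM dye for 15 minutes at room temperature, wash for at least 15 minutes, and keep the soma unsaturated. Profiles from bundle to base will show whether my box avoids the dots.

Baseline images come after loading and before treatment, so altered uptake can't fool me. Next comes 5 mM EGTA in Ca2+-free solution for 5 minutes, a return to normal Ca2+, and reimaging of the same cells. I'll measure upper, lower and whole soma, in sham explants too.

No dimming beyond the sham sends me back to check transduction and loading. With matching drops, I'll report the whole soma. With a larger drop below, I'll report the lower half.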